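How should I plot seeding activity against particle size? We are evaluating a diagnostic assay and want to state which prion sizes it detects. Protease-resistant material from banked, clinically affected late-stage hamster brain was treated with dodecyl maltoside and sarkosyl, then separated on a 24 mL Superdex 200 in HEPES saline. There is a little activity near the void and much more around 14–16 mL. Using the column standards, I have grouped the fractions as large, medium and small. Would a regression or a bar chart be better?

Neither will work yet, because your fractions may not be a size series. Large prions apparently adsorb to the resin in detergent-free buffer until the sample's micelles, about 70 kDa, release them near BSA. Late-disease particles like yours are mostly hundreds of kilodaltons to megadaltons, depending on the lab. Small oligomers can predominate in early infection or after in vitro amplification, and you could have a minority of them. Results elsewhere are mixed, so test your preparation. Step 4 matters most.

1. Assay from before the void until well past the micelles, labeling fractions only by volume.
2. Inject your detergent mixture alone at the sample's concentration. If it reproduces a scattering peak, do not assign that mass to protein. Micelle concentration is (total detergent − critical micelle concentration) / aggregation number, and it can vastly exceed particle concentration.
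3. Rerun with both detergents in the running buffer. Movement to roughly 9–13 mL suggests adsorption and need not mean reassembly.
4. Sediment the load and late peak through sucrose or iodixanol velocity gradients beside monomer and size standards, including a gradient with detergent. Match sample density to the gradient's top to prevent concentration and reaggregation at an interface. Small oligomers remain near the top.
5. Measure activity before and after 300 kDa ultrafiltration. A large loss is only supporting evidence, since membranes also bind protein.
6. For a rough mass, spin samples and standards without a gradient at several forces for one fixed time. Find the force at which the top-to-bottom supernatant concentration ratio is 0.5. Fit log mass against log force for the standards and extrapolate. Elongation and bound lipid probably make this an underestimate.

Where methods conflict, give the sedimentation bound, with tissue source, disease stage and standards. Until then, plot activity against elution volume and state "size undetermined, probably large multimers".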